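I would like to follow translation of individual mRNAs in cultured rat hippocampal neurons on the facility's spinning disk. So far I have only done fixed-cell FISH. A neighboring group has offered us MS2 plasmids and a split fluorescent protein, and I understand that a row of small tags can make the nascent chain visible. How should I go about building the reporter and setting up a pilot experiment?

I would take the MS2 plasmids but use SunTag for the nascent chain. Split fluorescent proteins generally mature too slowly, so the protein leaves the ribosome before lighting up. SunTag recruits an already fluorescent antibody fragment.

Start from a published Addgene reporter with 24 SunTag repeats, a long coding region, a degron to clear finished protein, and 24 MS2 loops in the 3′ UTR. Add the beta-actin or Arc UTR for dendritic transport. You also need scFv-sfGFP and nuclear-localized MCP-HaloTag, both weakly expressed, since excess hides the spots. An auxin degron additionally requires TIR1 and auxin. Grow the repeats in a stable strain at 30°C and verify their length.

Try everything in U2OS cells first. Then transfect neurons on glass at 7 to 10 days in vitro and image the next day, moving to lentivirus for the binders if levels are too high. Label with about 10 to 50 nM JF646 Halo ligand for 30 minutes and wash.

At 37°C, use a 100x high-NA objective and 100 to 200 ms exposures, every second for tracking or every 10 to 30 seconds for translation dynamics.

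Look for green spots moving with mRNAs. They should vanish within minutes of adding 100 µg/ml puromycin, whereas aggregates persist. If live signals are marginal, your FISH protocol plus anti-GFP staining will show whether the reporter is being translated.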